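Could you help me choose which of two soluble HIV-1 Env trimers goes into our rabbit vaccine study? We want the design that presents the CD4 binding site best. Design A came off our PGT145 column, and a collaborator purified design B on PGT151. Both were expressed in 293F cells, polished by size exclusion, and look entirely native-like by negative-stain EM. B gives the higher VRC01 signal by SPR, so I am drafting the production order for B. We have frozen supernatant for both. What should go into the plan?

Hold the order until you have compared the designs after identical purification. At present, design and column are confounded. Neither column targets the CD4 site, but each selects whole molecules whose glycans can differ all over the trimer, and negative-stain EM cannot see that. PGT145 selection can lower VRC01 binding relative to PGT151 selection, which could account for B's lead.

1. Review the column yields. Poor recovery suggests strong selection, and either batch could be the skewed one.
2. Divide each design's supernatant among PGT145, PGT151 and a less selective reference, 2G12. Give all six preparations the same size exclusion. This step matters most, because it separates the effect of design from that of purification.
3. Run SPR at matched trimer capture levels, covering the CD4 site, V3 glycan, apex, interface, fusion peptide and gp41. Do not normalize VRC01 to PGT121 or another distant antibody, since that signal may move too.
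4. Examine binding level and dissociation separately. Equally slow dissociation can conceal different numbers of available sites. Titrate Fabs and calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
5. Where preparations differ, obtain site-specific glycan mass spectrometry. A global profile can hide opposing changes at individual sites. A matching glycan change supports the explanation without proving it.
6. Compare A with B within each column. If B leads throughout, its advantage belongs to the design. If the gap closes, purification probably explains your first result. Order the combination that best preserves the CD4 site, and write the column into the production specification.

The expected direction rests on one genotype, so let your own measurements settle its sign and size. Expect little shift if both columns recover nearly all the trimer. Whether better VRC01 binding yields better antibodies is still a question for the rabbits.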